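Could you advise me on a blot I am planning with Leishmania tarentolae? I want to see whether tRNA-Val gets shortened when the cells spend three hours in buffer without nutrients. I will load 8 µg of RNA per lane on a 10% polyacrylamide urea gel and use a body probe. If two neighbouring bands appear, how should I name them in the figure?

Try naming them by their 3′ ends. Deacylate, run samples with and without adapter ligation using a splint requiring complete CCA, and probe the body. The band that shifts carries the tail.

Position can mislead: in starved, insect-stage Trypanosoma brucei, tailless tRNA-Thr runs above the longer, intact form on 8% polyacrylamide/7 M urea. The leading explanation is tail loss itself, perhaps through a different fold in urea, with altered end chemistry or an adduct as outside chances. Your tRNA could run in either order, so write the labels after the ligation test.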